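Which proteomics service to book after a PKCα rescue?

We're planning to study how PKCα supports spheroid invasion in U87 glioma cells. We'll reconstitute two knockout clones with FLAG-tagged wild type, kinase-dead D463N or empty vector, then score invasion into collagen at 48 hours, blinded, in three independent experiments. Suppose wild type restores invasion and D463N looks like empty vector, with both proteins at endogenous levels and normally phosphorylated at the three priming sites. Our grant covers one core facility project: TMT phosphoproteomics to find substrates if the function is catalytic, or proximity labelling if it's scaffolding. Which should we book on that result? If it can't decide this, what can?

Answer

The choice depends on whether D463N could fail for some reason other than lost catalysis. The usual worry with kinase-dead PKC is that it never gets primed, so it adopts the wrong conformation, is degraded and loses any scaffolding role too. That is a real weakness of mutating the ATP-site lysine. Your D463N would be primed and normally abundant, which argues against gross misfolding. But does that show that the mature protein adopts the shapes its partners recognise? The substitution sits beside the phosphates of ATP, and a kinase's conformation depends partly on bound nucleotide. Neither of your checks measures that.

Argument only takes me as far as that doubt, and the rest comes from limited experimental evidence on these mutants. D463N can be primed yet bind ATP around a thousandfold more weakly than wild type and behave differently in cells. The equally inactive D463H retains more affinity and tends to mimic or exaggerate wild type. Results differ between labs and the causal link to ATP is unproven, so check in your own cells.

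Book neither service on D463N alone, since you risk mistaking a damaged scaffold for a need for catalysis. Add D463H at endogenous levels to the same invasion assay. If it rescues, catalysis is dispensable in that setting and I'd book proximity labelling. If it also fails, while showing normal phorbol-induced turnover, phosphoproteomics is the better-supported choice.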